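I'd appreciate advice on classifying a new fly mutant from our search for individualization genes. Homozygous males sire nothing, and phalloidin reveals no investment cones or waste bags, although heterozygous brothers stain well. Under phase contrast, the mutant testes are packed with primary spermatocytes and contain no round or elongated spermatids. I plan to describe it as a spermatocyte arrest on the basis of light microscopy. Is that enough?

It is enough. Light microscopy falls short when elongated cysts look healthy and you want to say they individualize properly. Failed cysts can then sit unnoticed among good ones, and you need ultrastructure to assess membranes and leftover cytoplasm. Your testes contain no spermatids, so there are no mature cysts in which such failures could hide.

Follow the standard workup. Dissect several young mutants and their brothers on the same day, make gentle live squashes, and record the most advanced stage in each testis. Add a DNA stain to see whether the spermatocytes condense their chromosomes or enter division. Confirm that the seminal vesicles are empty. Then tie the phenotype to your gene by testing the allele over a deficiency or rescuing it with a transgene.

Report male sterility with arrest at the primary spermatocyte stage. The missing cones follow from that arrest, so this allele tells you nothing about whether the gene also acts during individualization.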